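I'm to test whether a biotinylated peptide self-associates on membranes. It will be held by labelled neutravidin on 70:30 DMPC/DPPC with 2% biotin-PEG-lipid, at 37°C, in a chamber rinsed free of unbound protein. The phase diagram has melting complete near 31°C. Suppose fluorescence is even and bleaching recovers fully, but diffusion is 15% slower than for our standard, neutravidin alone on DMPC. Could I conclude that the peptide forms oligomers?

Exchange with dissolved protein could fake recovery, but the rinse takes care of that. What bothers me is that the phase assignment describes an unfinished surface, with only six degrees to spare. Near a transition, a small addition can change which state is favoured.

My addition is the linker protein. If it creates obstacles, the anchors will detour around them, and I'll credit the peptide with a slowdown that belongs to the membrane.

In this mixture, neutravidin binding does produce domains, probably gel, too small to resolve optically. Recovery stays complete and diffusion falls by about the amount in question, so I couldn't claim oligomers. I'll leave out the peptide and take 3 µm AFM scans at 37°C, before and after an hour with neutravidin at working loading. I'll also compare diffusion across 70–100% DMPC, matching support, anchor fraction and loading. Then I'll test with and without peptide on one composition well inside the plateau, where diffusion matches pure DMPC.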